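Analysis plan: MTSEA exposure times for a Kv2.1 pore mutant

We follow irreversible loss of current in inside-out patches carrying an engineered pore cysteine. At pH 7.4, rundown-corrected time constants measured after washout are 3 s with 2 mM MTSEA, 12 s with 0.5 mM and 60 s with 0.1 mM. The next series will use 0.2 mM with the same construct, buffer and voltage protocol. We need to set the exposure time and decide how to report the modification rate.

Use ordinary bimolecular scaling, allow 150 s of cumulative exposure at 0.2 mM, and report a second-order rate constant.

Proportional scaling fails when modification approaches a maximum rate, as it may if bound reagent must wait for a slow conformational change to expose the cysteine. The time constant then follows τ ≈ τmin × (1 + K/C), where C is the active reagent concentration, τmin is the shortest attainable time constant and K is the concentration giving half the maximal rate. A tenfold dilution might then slow modification only twofold.

Here, a twentyfold dilution at fixed pH lengthens τ twentyfold. Concentration multiplied by τ is 6 mM·s throughout, so a plot of τ against 1/C has a negligible intercept. The planned concentration also lies inside the measured range, and no saturation term is needed.

1. Calculate the apparent rate constant from k = 1/(τC). Using total MTSEA, this is about 170 M⁻¹ s⁻¹.
2. Predict the new time constant from τ = 1/(kC), which gives 30 s at 0.2 mM.
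3. Apply freshly diluted reagent for five time constants, or 150 s, to reach about 99% completion. Count only the time spent in reagent.
4. Alternate sweeps with and without MTSEA to correct for rundown. Continue measuring inhibition after washout so that reversible block is excluded.
5. Fit the corrected current against cumulative exposure with a single exponential and a free plateau.
6. Calculate k for each patch and report its mean and uncertainty, together with the pH and voltage protocol. State that the concentration refers to total MTSEA.

This rate constant applies to the present site and conditions. A different cysteine position would need its own concentration series, but the planned recordings can go ahead as designed.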